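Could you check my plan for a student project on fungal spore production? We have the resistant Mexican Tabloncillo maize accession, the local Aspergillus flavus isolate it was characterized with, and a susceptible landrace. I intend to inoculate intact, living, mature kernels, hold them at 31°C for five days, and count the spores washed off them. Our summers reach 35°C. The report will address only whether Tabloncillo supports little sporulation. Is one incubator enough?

Yes, one will do. You would need a second if you were judging aflatoxin resistance for a hot region. With your isolate, this accession keeps toxin low at 31°C yet accumulates as much as a susceptible landrace at 35°C, and spore counts give no warning. That question calls for toxin measurements at both temperatures.

Your report concerns the spores themselves, however. Sporulation on this accession stays low at 35°C too, so the usual assay gives the right answer for your trait.

Bring both kinds of kernels to 25% moisture and inoculate them at about 350,000 spores per gram. Set up three 10 g flasks of each and incubate them for the five days you planned, using your laboratory's containment procedures for toxigenic molds. Wash every flask in the same way, count the spores, and express the counts per gram of kernels. The susceptible landrace shows whether the inoculum worked and gives you a basis for comparison.

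Word the conclusion as resistance to sporulation, and go ahead at 31°C.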